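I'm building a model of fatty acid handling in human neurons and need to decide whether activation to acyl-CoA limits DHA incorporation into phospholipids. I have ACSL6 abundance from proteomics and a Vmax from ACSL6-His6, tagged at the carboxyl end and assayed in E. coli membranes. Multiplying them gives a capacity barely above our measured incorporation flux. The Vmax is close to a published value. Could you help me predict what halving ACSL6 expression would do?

The usual route is to multiply recombinant Vmax by cellular abundance and halve the result, but that assumes your fusion works as fast as the neuronal enzyme. A few extra residues at the carboxyl end can cost ACSL6 around nine-tenths of its activity relative to an amino-terminal tag, while leaving it easy to assay. They probably obstruct the small domain that closes to form the active site. Your apparent bottleneck could therefore come from the construct.

Settle that input before running the prediction.

1. Look up the construct behind the published value. If it was also tagged at the carboxyl end, the agreement offers no reassurance.
2. Reclone with a start codon, His6, a short linker and the entire coding region, followed immediately by a stop. Keep the amino-terminal segment, since removing it can change the kinetics.
3. Grow the new, old, untagged and empty-vector strains separately. The old fusion may suppress active enzyme in the same cell.
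4. Measure enzyme amounts with a single antibody against ACSL6, including monomer near 70 kDa and dimer near 140 kDa.
5. Vary DHA with Triton X-100 near 0.1 mM and ATP optimized within 1–20 mM. Consume less than 20% of the substrate.
6. Subtract the empty-vector rate, divide by enzyme amount, and fit Vmax and Km. Use the untagged parameters if the new fusion differs.
7. Model the rate as abundance × Vmax × [DHA] / (Km + [DHA]), at full and half abundance, and compare both with your flux.

Please don't just multiply your current Vmax by ten. That rough size rests on limited evidence with oleate, findings elsewhere are mixed, and your tag and substrate need their own check. The answer matters, though. With your present value, halving expression pushes capacity below demand, whereas a tenfold higher value would still leave about fivefold headroom.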